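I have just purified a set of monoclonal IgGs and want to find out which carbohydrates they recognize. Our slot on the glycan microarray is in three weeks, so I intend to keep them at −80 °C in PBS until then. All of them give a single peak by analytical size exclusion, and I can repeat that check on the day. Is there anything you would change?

Array signals can come from freezing damage, which makes IgG bind particular spots even while its size-exclusion trace looks normal. Before freezing, therefore, add trehalose to 0.2 M or bovine serum albumin to 1%, and make single-use aliquots. Check quality on the slide itself. Run a protein-specific IgG stored like your samples, and locate artifact-prone spots by comparing fresh portions of it with portions repeatedly frozen in PBS alone. If an antibody binds only those spots, retest a fresh preparation before believing the result.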